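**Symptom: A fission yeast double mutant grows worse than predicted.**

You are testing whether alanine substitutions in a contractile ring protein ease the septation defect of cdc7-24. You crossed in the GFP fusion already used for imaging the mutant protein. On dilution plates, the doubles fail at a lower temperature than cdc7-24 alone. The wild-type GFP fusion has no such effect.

**Possible cause:** GFP may alter only the mutant protein, which your wild-type fusion cannot reveal. A tag can even make a suppressor look like an enhancer, although the evidence comes from one budding yeast allele, net1-6cdk, and is partly unpublished.

**Remedy:** Introduce just the substitutions at the native locus by scarless replacement. Sequence the entire gene, confirm its natural stop codon, and repeat the cross. Spot wild-type and mutant alleles, each with and without GFP, below and above the cdc7-24 growth limit. Base your conclusion on the untagged pair.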